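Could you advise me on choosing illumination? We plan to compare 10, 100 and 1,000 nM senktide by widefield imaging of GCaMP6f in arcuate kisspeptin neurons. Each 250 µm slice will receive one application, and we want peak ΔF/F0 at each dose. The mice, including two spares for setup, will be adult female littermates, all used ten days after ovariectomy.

Desensitization from earlier doses is the usual concern, but each of your slices sees the drug only once.

You will be asking one setting to serve several groups. That goes wrong when the groups start at different signal levels, because the brighter one has less room to rise before the detector tops out. In these neurons, gonadectomy can raise resting fluorescence severalfold with no evident change in indicator protein, so a setting chosen on intact tissue can clip responses.

That mismatch requires different hormonal states, however. Your mice share the same surgery and interval, and the spares represent the very tissue you will record.

Set up in the ordinary way. Apply 1,000 nM senktide to spare slices, and choose illumination that shows resting cells clearly while leaving peaks comfortably below saturation. Then keep that illumination, exposure and gain for all three doses.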